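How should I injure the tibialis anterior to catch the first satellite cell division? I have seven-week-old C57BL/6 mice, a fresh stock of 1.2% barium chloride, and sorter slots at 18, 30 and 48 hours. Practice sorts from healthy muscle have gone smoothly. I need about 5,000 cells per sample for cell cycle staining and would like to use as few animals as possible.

Most people reach for 50 µL so that every fibre is hit, trusting that stem cells are spared. In fact, that amount kills most of them by your first slot and pushes back division in the others. You would use more mice and get a later answer. The habit persists because the muscle still regenerates well.

Choose 10 µL of your stock. Under anaesthesia with analgesia, run a 30-gauge needle along the muscle, empty the microsyringe over roughly ten seconds as you withdraw, and pause before pulling out.

About half the cells will still be lost, and yields vary, so plan on 1,800 per muscle. For you, 5,000 divided by 1,800 rounds up to three muscles per sample.

Neither that yield nor the ideal volume is firmly established. Try 18 and 48 hours first, dividing each yield by that of uninjured mice. Use Pax7 sections along the muscle to confirm survival and look for missed areas. Finally, give absolute numbers with your percentages, and do not treat Ki67 positivity as a finished division.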